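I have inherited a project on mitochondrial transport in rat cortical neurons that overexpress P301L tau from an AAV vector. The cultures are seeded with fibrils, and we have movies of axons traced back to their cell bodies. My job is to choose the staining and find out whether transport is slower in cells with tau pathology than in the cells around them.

My first instinct is to extract and call AT8-negative cells healthy. But in seeded P301S transgenic neurons, extraction can conceal widespread seed-induced staining. If a fraction f of my controls is equally slowed, I retain only (1 − f) of the effect.

That evidence is narrow, findings vary between labs, and viral expression can raise AT8 without seeds. I therefore need a seeded versus unseeded pilot, fixed in 4% paraformaldehyde without detergent, then permeabilised and stained for AT8 and a neuronal marker.

If both are similarly bright, I will classify inclusions blind with MC1, pFTAA or extraction and have no early-pathology category. If they separate, I will leave recorded coverslips unextracted and score diffuse or punctate signal above the unseeded baseline, without inclusions, as early pathology. An apparently unaffected cell must then be at baseline everywhere I can trace, including the filmed axon.

Whichever stain I use, I need movies from unseeded tau-expressing cultures. If negative neighbours are slower than those, I could be seeing undetected pathology or network effects.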